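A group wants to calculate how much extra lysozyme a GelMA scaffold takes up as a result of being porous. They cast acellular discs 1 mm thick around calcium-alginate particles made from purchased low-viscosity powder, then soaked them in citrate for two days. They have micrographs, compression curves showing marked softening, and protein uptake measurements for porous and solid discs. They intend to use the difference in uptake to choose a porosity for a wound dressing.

Start with what contributes to the measurement. To a first approximation,

measured difference = effect of porosity + b × R,

where R is the residual alginate mass and b is the protein bound per unit mass. Negatively charged alginate can bind positively charged lysozyme, so the subtraction isolates porosity only if b × R is negligible.

Two processes determine R. Citrate first removes calcium crosslinks, which is quick. The freed chains then diffuse out over a time that scales as L²/D, where L is the half-thickness and D is their diffusivity within GelMA. Longer chains have lower D, and the network probably hinders them further. Purchased alginate of about 170 kDa can therefore remain after two days. Compression cannot reveal this, since partly emptied discs soften similarly.

With L fixed, the remedy is to raise D by shortening the chains to about 16 kDa. The discs should be remade as follows.

1. Heat 20 mg/mL aqueous alginate at 80 °C for three days, covered and stirring.
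2. Dialyze against water at a 3.5 kDa cutoff to retain the product, and freeze-dry.
3. Gel a fresh 20 mg/mL solution of it in 13 mg/mL calcium chloride. Blend for 30 seconds, spin gently for five minutes and decant.
4. Add the wet particles to 10% w/v GelMA containing LAP, at 16 g per gram of dry GelMA.
5. Cast a 1 mm layer, hold at 5 °C for 15 minutes, and expose to 365 nm light at 10 mW/cm² for ten minutes.
6. Extract in 55 mM sodium citrate in phosphate-buffered saline for 48 hours at 37 °C, then rinse.

This argument supplies no safe molecular weight, and laboratories report mixed success. Verify clearance by imaging the centers of fluorescein-alginate discs before and after extraction, alongside undegraded controls. If signal remains, extend extraction and check chain length. Only then repeat the uptake measurements and choose a porosity, remembering that imaging cannot exclude trace residue and that a thicker dressing needs checking again.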